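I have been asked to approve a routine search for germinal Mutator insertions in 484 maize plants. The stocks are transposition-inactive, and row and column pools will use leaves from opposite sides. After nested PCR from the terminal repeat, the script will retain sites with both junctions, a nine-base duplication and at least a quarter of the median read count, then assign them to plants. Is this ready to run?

The obvious worry is somatic insertions, but inactive stocks and opposite leaves take care of that.

I am less happy about applying one yardstick to many different sequences after copying them. Recovery is seldom even, and poorly recovered members fail the test although they were there all along. Balanced pools of synthetic DNA can lose many designs during cloning, for reasons still unknown, and picking more colonies scarcely helps.

Our script would turn inefficient junctions into missing insertions, and we would report carriers as lacking them.

So it needs changing. Anchored PCR recovers junctions very unequally, probably owing to their repeat variants and flanks. The two-junction requirement alone could cost about a quarter of sites, and the abundance cutoff would remove more. Because an insertion's yield does repeat across pools, agreement between the leaves is the better test.

I will delete both requirements, sum the ends at a common coordinate, normalize the pools, and derive a low floor from unrelated ones. A call will need to exceed that floor in exactly one row and one column.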